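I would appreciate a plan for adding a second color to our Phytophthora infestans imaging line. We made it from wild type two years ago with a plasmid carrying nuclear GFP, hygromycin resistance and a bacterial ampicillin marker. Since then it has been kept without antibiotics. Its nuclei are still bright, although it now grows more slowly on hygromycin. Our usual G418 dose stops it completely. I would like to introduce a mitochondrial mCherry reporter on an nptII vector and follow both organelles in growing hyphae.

Use your normal G418 transformation protocol. Fading resistance is a concern when you intend to select for the same marker again. A line with a partly silenced nptII, for example, can look nearly sensitive and still give many G418-resistant colonies that contain no new DNA. The resident marker in your line confers hygromycin resistance, which does not protect against G418 however strongly it is expressed. The line is receiving nptII for the first time, so you need not wait for the old resistance to disappear or measure its transcript.

First, start from a culture with uniformly bright nuclei and transform it with the mCherry vector. Carry along your customary mock transformation, and plate it both with and without drug. Next, select at the G418 dose that you have already found effective. If the mock regenerates well and gives nothing under selection, treat the colonies as probable transformants. Screen them for both colors, since resistance does not guarantee reporter expression. Finally, purify several through single zoospores and image those with normal growth and clear mitochondrial labeling.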